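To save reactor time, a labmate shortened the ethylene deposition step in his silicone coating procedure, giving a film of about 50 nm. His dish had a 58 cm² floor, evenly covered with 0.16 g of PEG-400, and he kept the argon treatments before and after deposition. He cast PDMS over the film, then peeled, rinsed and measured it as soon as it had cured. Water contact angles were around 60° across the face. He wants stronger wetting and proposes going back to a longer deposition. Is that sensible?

The 0.16 g of PEG on 58 cm² settles the first question, which is how deep the liquid was. With a density of 1.123 g/cm³, the depth is 10,000 × 0.16/(1.123 × 58), or about 25 μm. That is in the middle of the 20–30 μm working range.

Changing plasma settings is the wrong first move when PEG stands deeper than roughly 50 μm. The skin then stays incomplete or is lost during casting, probably because its wrinkles cannot reach the floor, and the peeled face reads near 115°. His layer was shallow and even, and his angles show that a coating did transfer. He has no reason to thin the liquid further.

His proposal is sound, since moderate wetting is expected from a film only 50 nm thick. He should lengthen the deposition to give about 200 nm, keeping the same PEG mass and both argon steps. He can then cast, peel and rinse as before, and test several positions. The thicker film should wet strongly and may absorb the droplets.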